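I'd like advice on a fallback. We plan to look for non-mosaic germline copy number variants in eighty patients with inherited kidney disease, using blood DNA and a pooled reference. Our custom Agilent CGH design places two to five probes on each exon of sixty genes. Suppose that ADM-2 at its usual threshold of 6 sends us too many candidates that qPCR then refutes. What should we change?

Any fix that simply narrows what the software accepts needs care, because it may select on something other than truth. Real cases lacking that property then vanish together, with no warning in the output. Proteomics has a good example: hurried digestion leaves peptides with many uncut sites, and a search restricted to two never considers those perfectly real molecules.

For you, the incidental property is length. ADM-2 multiplies the average shift, roughly, by the square root of the probe count, so fifty slightly displaced probes can beat three that mark a real deletion. Tightening it would selectively cost you patients with single-exon changes.

Going to 8 can forfeit half the true calls for only slightly better precision, and Fuzzy Zero loses real ones too. Hold at 6, with a minimum of two probes and an absolute mean log2 ratio above 0.3, and filter afterwards. At least a third of a call's probes should reach +0.5 for gains or −0.8 for losses, and at least two when it has three. Shallow artifacts seldom manage that. These cutoffs rest on limited evidence, so try them on your own confirmed and refuted calls, including small ones. Then have two people read every profile, uncalled exons too, before choosing candidates for qPCR.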